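Anyone studying autophagy would expect a blocker of its last step to leave its first step alone. Yet I read that bafilomycin raises an initiation signal, Beclin 1 phosphorylation, in fed cells, probably by generating oxidants. The supposed resting reference is already responding, so starvation's effect can be underestimated.

Then there is the unlabelled zinc used to flush radioactive zinc from bacteria. More ought to flush faster, but near a strain's growth-inhibiting dose, label can leave more slowly, perhaps because the cells are impaired. A resistant relative escapes the slowdown. My note on both is that a uniform protocol can have very uneven effects.

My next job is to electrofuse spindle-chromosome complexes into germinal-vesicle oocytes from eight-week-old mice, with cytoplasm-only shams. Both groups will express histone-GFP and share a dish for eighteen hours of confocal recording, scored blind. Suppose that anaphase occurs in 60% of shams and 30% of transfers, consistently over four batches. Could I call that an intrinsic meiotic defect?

My protocol is uniform too, and it exposes working cells for the entire measurement. The filmed shams resemble the drugged fed cells in being a treated baseline. The transfers may resemble the zinc-sensitive strain, less able to bear the same dose. That is only a shared pattern, and I don't know the mechanism here, but it could account for some or all of the thirty points. It would also repeat faithfully in every batch.

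So I couldn't say "intrinsic" without scoring both groups unfilmed, particularly if 60% is below our normal maturation rate. I'll reserve matched incubator groups from each batch, count polar bodies in all four groups at eighteen hours, and confirm with spreads. Whatever deficit persists, I can assign to transfer. If it disappears, with a suitably tight confidence interval, I'll report an imaging-dependent failure and keep unilluminated oocytes on the stage to distinguish light from chamber conditions.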